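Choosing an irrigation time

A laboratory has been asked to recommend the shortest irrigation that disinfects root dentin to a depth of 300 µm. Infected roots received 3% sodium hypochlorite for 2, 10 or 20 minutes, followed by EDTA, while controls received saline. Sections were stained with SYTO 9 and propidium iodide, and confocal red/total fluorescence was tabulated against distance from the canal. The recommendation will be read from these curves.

A time read straight from the curves may be too short, because some of the apparent killing may be stained dentin. Hypochlorite degrades collagen, EDTA worsens the erosion, and the damaged matrix can fluoresce red without any bacteria. This signal fades with depth just as killing would. Saline controls lack the damage and cannot correct for it.

First, prepare uninfected roots using saline, 17% EDTA and water, with no hypochlorite. Give them each complete timed regimen, then image them at the same settings, depths and root levels as the infected roots. Their red signal estimates the background for each duration. The artifact rests on limited, mainly qualitative evidence and has no correction factor, so this check is necessary.

Next, score only bacterial signal inside tubules at high magnification, excluding rings and diffuse staining. These criteria should find almost no killing in uninfected roots. Choose the time from both the extent of dead bacteria and the green survivors within that zone. If the signals cannot be separated, report the curves as confounded and base the recommendation on culture.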